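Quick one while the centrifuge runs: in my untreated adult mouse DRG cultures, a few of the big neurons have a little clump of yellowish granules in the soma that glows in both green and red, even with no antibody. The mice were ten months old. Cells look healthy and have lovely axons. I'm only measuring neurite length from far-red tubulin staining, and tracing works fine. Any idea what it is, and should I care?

That's almost certainly lipofuscin, the autofluorescent residue that builds up in the lysosomes of long-lived cells. Yellowish granules that glow in several channels are typical, and quite normal in large DRG neurons at ten months.

You needn't change anything. It can show faintly in far-red, but it sits in the soma, so it won't affect your neurite lengths when tracing already works.

It would only matter if you later measured somatic fluorescence or picked transfected cells by GFP or mCherry, where it could pass for real signal. In that case, include an unstained, untransfected coverslip, and quench fixed cells with TrueBlack if needed. Sudan Black B also works, but can add far-red background.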